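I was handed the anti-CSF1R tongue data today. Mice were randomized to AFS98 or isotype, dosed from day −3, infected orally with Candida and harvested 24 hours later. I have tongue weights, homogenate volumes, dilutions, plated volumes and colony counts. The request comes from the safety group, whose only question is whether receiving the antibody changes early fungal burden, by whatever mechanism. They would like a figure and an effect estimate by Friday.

The obvious first move is to compare log colony counts per gram between the arms. Is there any reason not to?

I would hesitate if the antibody were standing in for macrophage removal. In the infected tongue, a short course mainly removes Langerin⁺ dendritic cells and leaves the Langerin⁻ macrophage-like population near normal, so I could blame the wrong cell. But the safety group wants the effect of receiving the antibody. Randomization against isotype answers that whichever cells are lost, and I need no subset analysis.

For each mouse, I will multiply colonies by the dilution factor and homogenate volume, then divide by plated volume and tongue weight. I will flag anything below the detection limit, take log10 values and plot every animal. If all are quantifiable and the distributions look reasonable, I will use Welch's t test and back-transform the difference and its 95% confidence interval into a fold change.

Friday's report will give that as the effect of AFS98 on tongue fungal burden at 24 hours.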